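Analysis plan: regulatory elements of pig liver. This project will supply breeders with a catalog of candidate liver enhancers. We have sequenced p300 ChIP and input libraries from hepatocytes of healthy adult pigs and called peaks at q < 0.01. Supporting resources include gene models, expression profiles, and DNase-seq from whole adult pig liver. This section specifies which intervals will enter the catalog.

Immunoprecipitation recovers stray chromatin along with bound DNA, and either can significantly exceed input. Because p300 works in accessible chromatin, calls elsewhere are mostly ones that independent ChIP-qPCR would not confirm. Even at our threshold, these may exceed a quarter of all calls, and most lie far from promoters, where we would mislabel them as enhancers. We will therefore admit a peak only when its most enriched 250 bp overlaps a DNase-sensitive region. Whole liver is close enough to hepatocytes to provide that reference. Excluded intervals will be archived separately.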